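A brain imager naturally assumes that a blank region on an activation map was tested and found quiet. But EEG equipment worn in the scanner can darken part of the image, and software that recognises brain by its brightness then excludes real cortex. That region is never tested at all.

A fly geneticist makes a similar assumption when a normal-sized PCR product is taken to mean an intact gene. After a transposon is excised, a line can lack detectable protein without any large deletion, possibly through a small regulatory lesion elsewhere. In both fields, a rule drawn from obvious examples removes subtle ones before anyone examines them.

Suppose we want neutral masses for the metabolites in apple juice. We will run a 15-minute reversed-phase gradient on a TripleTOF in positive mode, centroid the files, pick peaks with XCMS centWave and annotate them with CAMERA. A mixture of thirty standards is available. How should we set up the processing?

Peak picking also decides what deserves examination, and any fixed entry requirement will fall hardest on the faintest real signals. Here the requirement is centWave's prefilter, which by default demands three scans with an intensity of at least 100. Protonated ions are the bright cortex and the large deletions. Adducts and fragments are the subtle cases, and CAMERA needs at least two related ions to infer a mass.

On centroided TripleTOF data, the default can remove most of these companions while sparing most protonated ions. The peak table looks healthy, yet many compounds receive no mass.

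Begin with `prefilter = c(0, 0)`, `noise = 0` and `snthresh = 6`. List the co-eluting adducts and fragments of your standards from raw spectra, including early eluters, and tighten settings only while those ions survive. Group with `groupFWHM`, and relax or omit `groupCorr` if it separates known pairs. Choose between settings by counting the standards that keep their companions and receive the correct mass.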